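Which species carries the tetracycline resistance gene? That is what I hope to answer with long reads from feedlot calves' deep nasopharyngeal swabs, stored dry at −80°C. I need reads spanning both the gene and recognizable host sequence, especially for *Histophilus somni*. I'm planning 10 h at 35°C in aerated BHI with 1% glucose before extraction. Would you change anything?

**Top answer:** Extend it to 14 h, because spanning reads take depth. Although total 16S is flat from 10 h, *H. somni* DNA keeps building for about four more hours in at least some culture-positive swabs, even without added CO₂. Its typical coverage ends up no less than threefold higher.

Your swabs could differ, so first track three or four known positives and a negative by *H. somni* qPCR at 0, 8, 10, 12, 14 and 16 h, plotting each one's copies per mL. If the peak holds, make your libraries from 14 h pellets.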